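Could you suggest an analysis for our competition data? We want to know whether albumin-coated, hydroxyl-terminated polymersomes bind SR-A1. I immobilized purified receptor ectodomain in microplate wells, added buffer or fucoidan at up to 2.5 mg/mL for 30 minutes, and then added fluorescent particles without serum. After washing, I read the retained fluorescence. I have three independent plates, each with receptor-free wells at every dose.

Fit an ordinary competition curve, using the buffer-treated wells as your reference.

Extra care is needed when this much fucoidan is applied to living macrophages. In serum-free RAW 264.7 cultures it can drive up bare-polymersome uptake, which can obscure inhibition of coated particles. Your wells contain purified receptor, so there is no cellular uptake to stimulate and no need to adjust for it.

1. At each dose, subtract the receptor-free reading from the reading with receptor.
2. Calculate percent binding = 100 × corrected signal with fucoidan / corrected signal with buffer.
3. Plot this against log concentration and fit a four-parameter logistic curve for each plate.
4. Report maximum inhibition and, if both plateaus are defined, the IC50, along with the variation between plates.

Receptor-dependent signal that declines with dose supports binding to SR-A1 that fucoidan can compete away. Give the IC50 in mass units, because fucoidan varies in chain length. Keep your conclusion to binding, since that is what the plate measures.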